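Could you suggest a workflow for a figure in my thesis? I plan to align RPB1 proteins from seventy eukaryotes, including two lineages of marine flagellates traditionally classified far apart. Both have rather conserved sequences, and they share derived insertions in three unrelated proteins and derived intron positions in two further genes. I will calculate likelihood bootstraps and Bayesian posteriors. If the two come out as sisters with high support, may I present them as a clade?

Yes, and a standard analysis will do. The time to hold back is when a surprising group rests on one protein in a deep tree. With RPB1, slow sequences can cluster with strong support even after long branches are dropped, so an uncorroborated cluster has to be left unresolved. Your flagellates, however, share derived markers in five other genes. That is the independent evidence such a grouping needs, and conserved RPB1 sequences take nothing away from it.

1. Confirm that each sequence is RPB1 and comes from the intended organism. Watch for the corresponding subunits of polymerases I and III, and for sequences from food organisms in the cultures.

2. Align the proteins and inspect the result. Remove ambiguously aligned regions, including the repetitive C-terminal tail, so that the columns you analyse are plausibly homologous.

3. Select an amino acid substitution model, allowing rates to vary among sites. Record the choice for your methods section.

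4. Infer the likelihood tree and bootstrap it. Run at least two independent Bayesian analyses, and check that they converge before summarising the posteriors.

5. Make the ordinary checks. See whether familiar groups are recovered, and repeat the analysis without the longest branches to learn which placements depend on them.

6. Draw the tree with branch lengths, a scale bar and both support values. Beside it, show which taxa carry the insertions and introns, including outgroups so that readers can see why these states are derived.

7. In the text, explain that the relationship has support from several genes, and name each of them. A transfer of RPB1 alone could not account for markers in the other five.

You have no need to rank the sequences by rate or soften the conclusion because their branches are short. If the two lineages pair as you anticipate, present them as a clade and cite the markers alongside the tree.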